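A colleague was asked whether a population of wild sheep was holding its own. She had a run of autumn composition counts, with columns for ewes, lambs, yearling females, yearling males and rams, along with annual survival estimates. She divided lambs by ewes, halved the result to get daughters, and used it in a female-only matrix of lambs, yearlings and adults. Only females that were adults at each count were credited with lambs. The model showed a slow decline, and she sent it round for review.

The recruitment term needs rebuilding before the decline can be trusted. Yearlings of both sexes resemble ewes, and observers often put some of them in the ewe column even when the form has columns for yearlings. That share is unknown and changes between surveys. Her ratio may therefore be diluted by animals that her model never multiplies it by, which can take a few percentage points off annual growth.

She should first compare recorded yearling females with half the previous year's lambs times their subsequent survival. If coverage was comparable, repeated zeros or shortfalls suggest misclassification. Balanced counts of male and female yearlings would prove little, since both get called ewes.

The main repair has two halves, and she needs both. The first is to calculate each year's ratio so that these mistakes cannot move it:

R = lambs / (ewes + female yearlings + male yearlings + unclassified yearlings).

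The second is to rebuild that denominator in the model. Female lambs equal 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at the same count as the lambs. Yearling females appear once for themselves and once for the males that the model omits. This does not mean that they breed.

With lamb, yearling and adult survivals SL, SY and SA, her top row becomes [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using next autumn's R. The lamb entry is doubled because those animals will then be yearlings.

Finally, she should test a known composition. An imaginary herd of 60 ewes, 12 yearlings of each sex and 21 lambs gives R = 0.25. Multiplying by adults returns only 15 lambs, whereas 0.25 × (60 + 24) returns all 21.

If independent data show that surveys encounter the yearling sexes unequally, she should replace 2 with one plus yearling males per yearling female. Missed lambs remain uncorrected.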